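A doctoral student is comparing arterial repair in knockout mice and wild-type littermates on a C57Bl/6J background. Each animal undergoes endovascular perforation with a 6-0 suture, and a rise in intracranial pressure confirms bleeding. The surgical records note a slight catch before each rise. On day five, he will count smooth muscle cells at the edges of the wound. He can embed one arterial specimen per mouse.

**Question 1. What should that specimen contain?**

Collect the entire intracranial internal carotid artery, starting flush with the carotid canal's inner opening and cutting under direct vision. Include the bifurcation, a middle cerebral stump and the proximal anterior cerebral artery, because puncture sites vary between animals.

**Question 2. Why does the catch not justify taking the bifurcation alone?**

The catch may come from the sharp bend just inside the skull. In C57Bl/6 mice, the suture usually appears to perforate there, probably because it is too stiff to turn. A bifurcation specimen could therefore miss most wounds.

**Question 3. How can he verify the location?**

The supporting evidence is sparse, and strain or suture size may shift the site. In freshly euthanized pilots, he should advance about 2 mm beyond resistance, leave the suture in place, and expose the skull base to trace its exit. In study specimens, he should section from the proximal end and require intact vessel on both sides of the breach. A missing or truncated breach calls for examining the stump in the bone.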